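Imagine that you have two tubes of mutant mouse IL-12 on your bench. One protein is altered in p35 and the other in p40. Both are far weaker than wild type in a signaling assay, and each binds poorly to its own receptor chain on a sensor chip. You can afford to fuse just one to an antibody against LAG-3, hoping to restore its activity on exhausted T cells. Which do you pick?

You can't tell yet. First titrate both, without the antibody, alongside wild type on cells carrying both receptor chains, and measure binding by flow. Pick whichever has lost its grip on cells but still signals at high doses. That is probably the p40 mutant. Why? An antibody supplies grip. The p35 mutant may look dreadful on your chip and still hang on through IL-12Rβ1, so a second anchor buys almost nothing. The evidence here is narrow, so check that your targeted fusion really beats an untargeted one.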